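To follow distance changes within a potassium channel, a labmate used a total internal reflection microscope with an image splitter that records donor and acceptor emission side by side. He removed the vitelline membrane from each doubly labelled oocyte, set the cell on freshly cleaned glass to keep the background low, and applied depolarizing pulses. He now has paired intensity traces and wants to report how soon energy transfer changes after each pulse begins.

The delay in these traces cannot yet be assigned to the channel. A naked oocyte seals onto clean glass, and current must squeeze through the remaining cleft to charge the membrane in view. That membrane lags behind the electrodes. Taking an acceptor-to-donor ratio does not help, because both dyes report from the same late-charging patch.

The essential change is to lift the membrane on a saline-soaked polymer layer while keeping it within the roughly 100 nm excitation depth. Albumin would make the glass less sticky but contribute just a few nanometres. Large polyethylenimine (PEI) supplies a usable cushion, even though its positive charge suggests an adhesive. He should repeat the recordings as follows.

1. Clean the glass in piranha solution, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. This demands training, a fume hood and protective gear. Exclude organics and never close the vessel.
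2. Wash the coverslips generously and keep them under water. Dry one with nitrogen immediately before use and fit a cured silicone chamber.
3. Make saline with 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, near pH 7.4.
4. Cover the glass for 30 minutes with 750 kDa PEI at about 8.6 mg/mL in that saline.
5. Flush repeatedly with saline, leaving the chamber full.
6. Shrink the oocyte hypertonically, peel it and ease it onto the coating.

He should then record underside step responses from oocytes stained with di-8-ANEPPS, with and without PEI. Charging must be several times quicker than the rearrangement he hopes to time. Otherwise, he needs to modify the coating or make the contact smaller. Individual molecules should still be detectable, and their average should match the macroscopic signal. Neither the layer's thickness nor submillisecond control is established, so rapid components need confirmation by cut-open voltage-clamp fluorimetry.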